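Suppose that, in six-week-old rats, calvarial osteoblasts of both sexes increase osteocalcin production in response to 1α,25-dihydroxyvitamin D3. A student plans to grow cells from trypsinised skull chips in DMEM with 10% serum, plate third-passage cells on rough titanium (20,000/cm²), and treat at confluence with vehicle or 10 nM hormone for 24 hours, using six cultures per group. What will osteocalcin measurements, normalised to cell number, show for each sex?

Let's follow the osteocalcin, beginning with the cells that make it. We grow them out of skull chips and passage them three times, so we might worry that they lose their osteoblast character or are overtaken by fibroblasts. To erase the response, that loss would have to be nearly complete. Early-passage rat calvarial cells generally retain the vitamin D receptor and inducible osteocalcin, and both confluence and rough titanium favour differentiation. Some drift could reduce output, but it is unlikely to remove the effect.

Next we add the hormone. The rat osteocalcin gene has a vitamin D response element that directly stimulates transcription, 10 nM is an effective dose even with serum binding, and 24 hours allows the protein to be made and secreted. Could it then go somewhere we don't sample? Osteocalcin binds mineral, but these newly confluent cultures have no mineralising supplement and should contain little. Some may adsorb to the surface or degrade, but treated wells would have to lose a much greater fraction than vehicle wells to hide the induction, and we have no reason to expect that.

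Finally we divide by cell number. Rough titanium can retain cells during trypsinisation, which would inflate osteocalcin per cell. We have the same surface in every group, though, so this should mainly affect absolute values, and a second trypsinisation limits it. Any slowing of growth by the hormone should be small over one day at confluence, and the normalisation accounts for it.

We should therefore see more osteocalcin per cell with 10 nM hormone than with vehicle in both male and female cultures. The increases need not be equal, and the premise doesn't tell us which sex would respond more strongly.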